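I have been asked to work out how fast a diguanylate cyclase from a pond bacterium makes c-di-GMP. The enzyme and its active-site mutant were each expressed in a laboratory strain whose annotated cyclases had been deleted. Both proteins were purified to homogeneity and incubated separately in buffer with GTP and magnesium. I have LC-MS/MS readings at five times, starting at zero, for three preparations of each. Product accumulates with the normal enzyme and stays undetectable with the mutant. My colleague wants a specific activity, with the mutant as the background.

First I need to decide whether the mutant is a fair background. It can fail in living cells. A strain stripped of its annotated cyclases may still hold nearly wild-type c-di-GMP, sometimes supplied by a pseudogene whose catalytic domain survives beyond a premature stop. Expressing a dead cyclase can push that pool below detection, so a cellular baseline has to come from an empty vector. The evidence is narrow and laboratories differ, so anyone working in cells should check by measuring both controls.

These reactions, though, contain purified protein in buffer. There is no cellular pool to suppress and no pseudogene being translated. The two proteins are in separate tubes, so the mutant cannot interfere with the active enzyme either. It is a suitable negative control, and I can do the ordinary calculation.

1. I will convert peak areas to concentrations with the standard curve, then multiply by the reaction volume and any dilution factor to get nanomoles of c-di-GMP.

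2. I will plot product against time for each preparation and fit the early, linear portion. Later points may flatten as GTP runs down or product inhibits the enzyme.

3. I will take the mutant reactions as background. They show no detectable accumulation, so there is no measurable slope to subtract. I will record them as below the detection limit and give that limit.

4. I will divide each slope by the mass of enzyme in the tube, giving nanomoles of c-di-GMP per minute per milligram.

5. I will report the mean and standard deviation of the three preparations, together with the temperature, buffer and GTP concentration.

My colleague's plan stands, and the readings already in hand are enough to carry it out.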